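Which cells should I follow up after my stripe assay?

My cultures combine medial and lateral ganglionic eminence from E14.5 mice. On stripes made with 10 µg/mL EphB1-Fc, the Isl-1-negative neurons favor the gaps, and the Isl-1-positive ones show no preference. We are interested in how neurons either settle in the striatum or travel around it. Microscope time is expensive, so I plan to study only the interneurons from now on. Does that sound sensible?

Your Isl-1-positive cells normally settle in the striatum, so their response to EphB1 may be to stop. Stopping can need more protein than repulsion, and you have only tried a repulsion dose. Dropping them now could discard half of your answer.

First compare 50 µg/mL EphB1-Fc, preclustered with 80 µg/mL fluorescent anti-human IgG, against 10 µg/mL with 30 µg/mL antibody. Pair each with equimolar Fc and the same amount of antibody. Fixed cultures at two days will do, which keeps the cost down.

For each cell type, work out soma densities on and between the stripes and take D_on/(D_on + D_off). Look for striatal values rising above 0.5 on the stronger coating, with interneurons below 0.5 and controls close to it. The required dose is poorly mapped, so if nothing changes, check whether Src phospho-Y418 differs on and off the stripes, and go higher if it does.

If striatal cells accumulate, spend your microscope hours filming them to distinguish arrest from attraction or adhesion.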